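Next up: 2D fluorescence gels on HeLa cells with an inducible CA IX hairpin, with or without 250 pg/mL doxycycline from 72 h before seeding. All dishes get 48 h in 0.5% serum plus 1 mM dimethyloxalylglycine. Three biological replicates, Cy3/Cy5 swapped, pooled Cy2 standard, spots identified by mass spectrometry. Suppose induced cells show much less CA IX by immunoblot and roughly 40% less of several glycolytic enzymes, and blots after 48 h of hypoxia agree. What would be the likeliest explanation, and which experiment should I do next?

The obvious reading is that CA IX helps sustain glycolytic enzyme levels when HIF is active. Dye swaps and the pooled standard argue against a labelling artefact, and agreement under hypoxia shows that the effect is not peculiar to dimethyloxalylglycine.

Only the knockdown cells receive doxycycline, which can inhibit mitochondrial translation and shift metabolism, so could the drug be responsible? That generally takes around a microgram per mL, whereas 250 pg/mL is roughly 0.5 nM, some 4,000-fold less. Mitochondrial inhibition would also tend to increase glycolysis. Doxycycline is not a credible cause of a 40% fall here.

The next experiment is a rescue. Express hairpin-resistant wild-type CA IX, a catalytically inactive version or empty vector in the induced cells, then blot for the same enzymes and measure intracellular pH and lactate output. Restoration by wild type alone would confirm specificity and show that catalysis is required.

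The likeliest explanation remains that losing CA IX lowers these enzymes, plausibly because poorer acid removal feeds back on their expression.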